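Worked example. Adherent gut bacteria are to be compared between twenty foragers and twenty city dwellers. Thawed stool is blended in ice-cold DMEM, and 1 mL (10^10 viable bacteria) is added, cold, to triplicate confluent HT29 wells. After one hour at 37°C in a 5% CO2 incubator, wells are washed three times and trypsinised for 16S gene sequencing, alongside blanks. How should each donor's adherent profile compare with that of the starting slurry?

Let's follow the bacteria from slurry to sequencer and ask what can change their proportions. The incubator contains nearly atmospheric oxygen, so we might worry that facultative organisms such as E. coli will multiply while the anaerobes stall. To produce a tenfold enrichment, they would need more than three doublings. We are giving them one hour, starting cold and freshly thawed, so warming and lag will use much of it. Roughly zero to one doubling is realistic, and such a dense suspension will also consume much of its dissolved oxygen. Anaerobes that die still carry their 16S genes, so we count them if they stay attached. Growth might therefore nudge a few taxa up to about twofold, but it won't remake the profile.

Next we consider carryover, since we start with 10^10 bacteria. If each wash leaves roughly 1% of the liquid, three washes leave about 10^4 free cells. Even one attached bacterium per HT29 cell gives us roughly 10^5 to 10^6, depending on well size. Trapped debris will add some background and pull the profile towards the input, but it is unlikely to hide strong differences in attachment.

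We should also ask whether this load damages the monolayer. Acid and faecal compounds could strip cells during a long exposure, but one hour in buffered medium, starting cold, limits that. A look under the microscope after washing will show any serious loss.

So we expect each adherent profile to be a recognisably donor-specific subset of its slurry, probably with lower richness, with good binders enriched and poor binders depleted. Obligate anaerobes should remain well represented. We compare each taxon with its abundance in that donor's own input, then compare those enrichments between foragers and city dwellers, reading large shifts as preferential retention on HT29 monolayers under these conditions.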